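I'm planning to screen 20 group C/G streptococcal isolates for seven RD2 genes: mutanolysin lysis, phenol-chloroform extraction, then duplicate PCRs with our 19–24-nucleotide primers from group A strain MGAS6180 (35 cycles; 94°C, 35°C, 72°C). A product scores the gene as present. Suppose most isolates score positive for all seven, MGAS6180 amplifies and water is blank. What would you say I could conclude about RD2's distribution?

Very little yet, I'm afraid, because those positives could appear even in isolates without RD2.

What stops me is annealing at 35°C while scoring any product as the gene. Primers of that length usually melt at roughly 55–65°C, so you're some 20–30 degrees below that, where partial matches can prime. Across a genome of about two megabases there will be many such sites, and once a stray product forms, it has perfect primer ends for the remaining cycles. That pushes towards exactly your result, with nearly everything positive.

Would the controls reveal it? MGAS6180 has the true targets, water has no DNA to misprime on, and duplicates can repeat the same mispriming, so no. These streptococci do exchange mobile elements with group A, so real carriage is plausible, but you couldn't tell.

I'd use a gradient to find the highest annealing temperature that works, include a sequenced RD2-negative strain, require the expected band size and sequence representative products for each gene. Then use overlapping PCRs to see whether the confirmed genes sit together as one element.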